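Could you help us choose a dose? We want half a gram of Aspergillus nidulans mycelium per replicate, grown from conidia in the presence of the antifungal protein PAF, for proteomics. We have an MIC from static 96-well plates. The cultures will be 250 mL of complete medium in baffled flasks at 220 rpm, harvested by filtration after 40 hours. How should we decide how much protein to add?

Your only measure of potency comes from conditions that you are about to leave behind. An MIC describes an inhibitor in a particular assay, and when vessel, mixing, medium and timing change together, the inhibitory range can move a long way.

It does with AfpB against Penicillium digitatum. Added at inoculation to strongly shaken flasks, that protein can stop growth at about 1/60 of its plate MIC, even with richer medium and more spores. Nobody knows why, so I can only suspect something similar for your pair. If it happens, a cautious-looking tenth of the MIC would give you empty filters.

A pilot will settle it. Use the baffled flasks, with the final volume, speed, medium and inoculum, and set up twofold steps from MIC/16 to about MIC/1,000 beside an untreated control. Weigh the mycelium at 40 hours. If everything grows normally, extend the series upward, and if no treated flask grows, extend it downward. Choose a dose that gives repeatable partial growth, then divide 0.5 g by its yield per flask and round up to get the flasks per replicate.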